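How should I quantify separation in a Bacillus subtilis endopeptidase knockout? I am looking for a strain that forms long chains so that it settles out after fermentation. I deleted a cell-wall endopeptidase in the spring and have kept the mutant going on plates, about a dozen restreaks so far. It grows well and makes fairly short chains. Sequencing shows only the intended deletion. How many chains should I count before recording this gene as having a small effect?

Best answer: Counting more chains from that plate cannot tell you what the knockout was like twelve restreaks ago. Mutants lacking a separation amidase can lose much of their chaining and slow growth within five or so passages while their genomes still look clean. That rests on qualitative evidence from one species, so test whether your endopeptidase mutant does likewise.

Thaw stocks frozen at isolation, or remake the knockout. Freeze several independent clones immediately, including the runts and sticky ones, and score them on plates straight away. Then take them and the parent through a dozen passages, counting construction steps and freezing as you go.

Now compare early and late stocks on the same day with minimal regrowth. Use gentle wet mounts and record every chain length and clump, watching for loss of the very longest chains. Score growth and settling separately. Sequence both ends of the series and complement, though neither replaces the comparison.

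If they match, your small effect stands. Otherwise, report both with passage numbers. The early state best estimates the gene's effect, and the late state warns that your settling trait may not last.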